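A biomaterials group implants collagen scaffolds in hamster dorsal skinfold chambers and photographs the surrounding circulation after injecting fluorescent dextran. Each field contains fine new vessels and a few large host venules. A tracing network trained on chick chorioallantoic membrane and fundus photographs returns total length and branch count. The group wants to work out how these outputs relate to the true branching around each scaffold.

Counts come from centerlines. An unfamiliar, very thick vessel may be traced as a ladder, each short rung adding two junctions but little length. Real forks may also receive repeated markers. Therefore:

Reported junctions = true − missed + false + duplicates.

Counts can thus inflate roughly tenfold while length and overlay look right. Evidence is thin, so test your hamster images, starting with the widest venules. Mark their forks by hand, then magnify the overlay, expecting one centerline per vessel and one marker per fork. If extras are common, count manually.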